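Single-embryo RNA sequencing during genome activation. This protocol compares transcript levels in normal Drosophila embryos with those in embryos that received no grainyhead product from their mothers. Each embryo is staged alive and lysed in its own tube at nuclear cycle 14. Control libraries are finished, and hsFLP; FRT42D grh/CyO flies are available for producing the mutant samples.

Germline clones normally rely on ovoD, but the common 2R chromosome kills grh heterozygotes, probably because its insertion disrupts grh.

1. Cross stock virgins to FRT42D ubi-GFP males and heat-shock the larvae to generate marked clones.
2. Mate non-balancer virgin daughters to wild-type males to isolate the maternal effect.
3. Sort by hand and lyse only GFP-negative embryos, since these derive from mutant germlines.
4. If you use heterozygous fathers instead, validate your genotyping marker first. A ftz-lacZ balancer may escape detection without maternal Grh, so absent lacZ does not identify nulls.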